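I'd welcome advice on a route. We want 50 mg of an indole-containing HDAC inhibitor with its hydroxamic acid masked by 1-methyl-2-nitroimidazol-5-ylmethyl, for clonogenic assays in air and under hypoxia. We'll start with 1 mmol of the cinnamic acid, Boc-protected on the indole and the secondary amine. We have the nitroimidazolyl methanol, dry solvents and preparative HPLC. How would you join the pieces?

The usual worry is that direct alkylation will put the mask on nitrogen, but with your amine and indole both protected, the O-alkyl product forms in good yield.

The less obvious issue is that the mask must be converted into some reactive form before you can attach it. It's natural to choose whichever form serves for similar groups, yet stability has to be established compound by compound. A scheme with perfect selectivity is of little use if one of its reagents falls apart.

Here convention would send you through N-hydroxyphthalimide to the O-substituted hydroxylamine. With this nitroimidazole, that compound is unstable, and you'd be likely to waste your alcohol while troubleshooting the coupling. Its decomposition isn't understood, so I wouldn't trust an ice bath to save it.

Use the chloride instead, and add it to a preformed hydroxamic acid. Give your acid an hour with 1.5 equivalents of carbonyldiimidazole in dry THF, then 18 hours with 2 equivalents of hydroxylamine hydrochloride. Isolate the product and deprotonate it with sodium hydride in dry DMF at −5 °C for 20 minutes. Add the chloride, which is a potent alkylator, and stir for 18 hours at room temperature. Because hydride in DMF can run away, use small batches without heating. Try 1.0–1.1 equivalents each of base and chloride, cutting back if dialkylation appears at +278 Da. You should obtain 70–85% of the O-alkyl compound, ready for Boc removal.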